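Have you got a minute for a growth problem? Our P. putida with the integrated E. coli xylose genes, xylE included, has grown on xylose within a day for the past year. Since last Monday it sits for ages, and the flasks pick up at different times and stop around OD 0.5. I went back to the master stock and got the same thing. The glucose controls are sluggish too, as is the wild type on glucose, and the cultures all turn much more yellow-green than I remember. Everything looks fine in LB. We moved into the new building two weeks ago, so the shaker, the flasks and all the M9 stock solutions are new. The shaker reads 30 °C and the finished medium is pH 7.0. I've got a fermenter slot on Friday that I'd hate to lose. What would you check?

My best bet is iron limitation in the new M9. The yellow-green is almost certainly pyoverdine, which P. putida makes when short of iron, and the sluggish wild type clears your construct. Your old water, salts or glassware may have supplied iron unnoticed.

1. Check today whether the trace elements were omitted, misdiluted or have precipitated. Make fresh 10 mM ferrous sulfate in 10 mM HCl, filter it, and add it after autoclaving.
2. Run wild type on glucose overnight with no addition, 20 µM iron, and complete trace elements including iron. Put your strain on xylose alongside. Restored growth and less pigment with iron confirms it, while rescue only by the full mix points to another metal.
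3. Include medium made with another lab's working stocks and water. If only that grows well, use it for Friday and remake yours, checking magnesium, ammonium and salt hydrates.
4. Include a disposable flask too. If that alone helps, acid rinse the new glassware to remove residue.

Keep the fermenter slot. Start a seed from the master stock in supplemented medium now, and use it for a fresh preculture on Thursday, avoiding the stalled flasks. Supplement the fermenter as well, scaling the trace elements to your target biomass. A little citrate helps keep the iron dissolved.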